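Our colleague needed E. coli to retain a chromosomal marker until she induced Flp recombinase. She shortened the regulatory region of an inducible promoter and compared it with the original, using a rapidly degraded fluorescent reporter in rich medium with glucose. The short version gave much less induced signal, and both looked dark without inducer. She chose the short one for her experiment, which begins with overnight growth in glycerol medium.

Lower induced output does not establish lower leak, because a deletion can also remove repression. In yeast, for example, the weakened GALL promoter leaks more in raffinose than full-length GAL1. Whether her deletion behaves similarly is unknown, since glucose and reporter degradation could both conceal it.

She should put each promoter in single copy before a stable reporter, measure steady-state fluorescence in uninduced glycerol medium, and subtract reporter-free cells grown likewise. She should choose the lowest-leak promoter that induces adequately, then check marker loss without inducer, because fluorescence can miss rare excisions.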